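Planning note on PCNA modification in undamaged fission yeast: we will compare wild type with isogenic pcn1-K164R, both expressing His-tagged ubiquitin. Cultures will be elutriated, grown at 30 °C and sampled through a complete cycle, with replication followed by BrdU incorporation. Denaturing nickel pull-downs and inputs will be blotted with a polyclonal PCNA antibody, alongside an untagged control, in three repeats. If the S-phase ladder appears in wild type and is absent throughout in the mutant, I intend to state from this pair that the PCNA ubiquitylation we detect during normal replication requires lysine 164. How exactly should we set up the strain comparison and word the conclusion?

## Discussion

Could the mutant lose its ladder for a trivial reason? The substitution might spoil an antibody epitope. But a polyclonal should recognise several, and the inputs will show whether mutant PCNA is present and detectable. Could the sampling miss its S phase? Elutriated fission yeast start in early G2 and replicate around septation. A complete cycle with BrdU covers that window, even if the mutant's timing shifts.

Might the ladder be something other than ubiquitin? Lysine 164 can also accept SUMO. However, denaturing nickel purification selects for covalently attached His-ubiquitin. The untagged strain reveals any PCNA that simply sticks to the resin. I see little room for misidentification.

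Should I expect a signal without damage? Yes, fission yeast ubiquitylates PCNA during an ordinary S phase. Elutriation also avoids the stress of a hydroxyurea block or temperature shift.

What if another lysine is modified? Detectable modification independent of lysine 164 would leave bands in the mutant, and the proposed result has none. Anything below detection falls outside the claim. Does the pair prove where every ubiquitin is attached? No, but the claim concerns a requirement, which is what an isogenic substitution tests.

I am confident the design supports it, so I would go ahead as planned. Grow and elutriate both strains identically, with the same His-ubiquitin expression. Sample equal cell numbers about every 20 minutes and align the series by BrdU incorporation. Pull down from equal amounts of protein. Run matched wild-type and mutant samples on the same blot at the same exposure, with inputs and the untagged control.

If all three repeats agree, I would write: "The PCNA ubiquitylation detected during unperturbed S phase requires lysine 164, as ubiquitylated PCNA was present in wild-type cells but undetectable throughout the cell cycle in pcn1-K164R cells."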